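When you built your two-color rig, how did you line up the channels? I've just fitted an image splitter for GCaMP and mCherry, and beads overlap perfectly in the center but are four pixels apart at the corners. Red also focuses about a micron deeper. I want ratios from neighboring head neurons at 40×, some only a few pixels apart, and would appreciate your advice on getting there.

I haven't built a rig myself, but I'd fix the focus optically, then register the channels in software. Your corner error suggests a small magnification or rotation difference: radial bead offsets mean magnification, and tangential ones mean rotation.

The focus gap is probably chromatic aberration. Use the splitter's per-channel focus adjustment or a weak corrector lens in one arm. Failing that, try an apochromat, or focus midway between the colors. If you collect stacks, simply shift red in z.

Next, image 0.5 µm multicolor beads, with at least 30 spread across the field. Fit an affine transform in Fiji or Python and test it on a fresh field, aiming for errors below half a pixel. Try a second-order polynomial if the corners remain off. Take a bead image every session.

Draw small, nonoverlapping regions on mCherry and map them onto green, which avoids interpolating your data. Subtract each channel's background and correct bleed-through, measured in single-color worms, before dividing.

Neurons a few pixels apart will share light even after perfect registration, so skip binning and be suspicious of neighbors with identical traces. If they still blend, use nuclear-localized versions of both proteins or a sparser promoter.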